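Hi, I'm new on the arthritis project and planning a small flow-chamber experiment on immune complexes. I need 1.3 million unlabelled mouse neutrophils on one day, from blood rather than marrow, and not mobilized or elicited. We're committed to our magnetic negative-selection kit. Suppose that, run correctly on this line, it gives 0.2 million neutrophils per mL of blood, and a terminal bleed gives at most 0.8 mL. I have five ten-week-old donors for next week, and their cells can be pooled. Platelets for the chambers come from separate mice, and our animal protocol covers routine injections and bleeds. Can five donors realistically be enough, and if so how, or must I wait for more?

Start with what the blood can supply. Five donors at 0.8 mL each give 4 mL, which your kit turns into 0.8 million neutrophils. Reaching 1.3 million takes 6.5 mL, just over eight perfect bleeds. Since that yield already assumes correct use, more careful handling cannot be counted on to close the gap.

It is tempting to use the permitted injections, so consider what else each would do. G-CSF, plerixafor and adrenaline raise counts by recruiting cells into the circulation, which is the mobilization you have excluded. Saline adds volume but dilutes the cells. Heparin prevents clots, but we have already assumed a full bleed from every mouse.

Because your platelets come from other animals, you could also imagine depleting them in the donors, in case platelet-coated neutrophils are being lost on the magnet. What if half the recoverable neutrophils were going that way? A correctly run kit would still give a steady, low yield, so your figure would look perfectly normal. Yet preventing the loss would turn 0.8 million into 1.6 million from the same blood, with no need to recruit cells. Removing free platelets after collection would come too late for neutrophils already coated.

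Whether the real fraction approaches half is something that had to be measured experimentally; argument alone won't give it. Coating turns out to be frequent in mice, and prior depletion tends to double or triple recovery without obviously disturbing later assays. Support for that estimate is slim, so treat 2 million as a rough expectation.

Five donors are a realistic prospect if you deplete their platelets first. Give about 2 µg/g anti-GPIbα intravenously the previous day, then pool the terminal bleeds and run your kit. Observe the mice for bleeding or shock, especially if they express human FcγRIIA. Because the gain could be smaller in your hands, compare your count with the usual 0.2 million per mL before loading chambers.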